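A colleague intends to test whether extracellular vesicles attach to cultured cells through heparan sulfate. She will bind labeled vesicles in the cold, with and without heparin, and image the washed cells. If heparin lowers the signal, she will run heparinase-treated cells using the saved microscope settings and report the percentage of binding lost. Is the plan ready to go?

Most people would begin just as she does, tuning the microscope until untreated cells are nearly at full scale and waiting for a drop. But blocking by a soluble mimic doesn't show that the native molecule is the receptor. Vesicles from uninfected Hs27 fibroblasts are partly blocked by heparin, and still attach to Hs27 cells about 2 to 2.5 times as well at 4°C once either surface has had its heparan sulfate digested. Her saved settings could flatten an increase that large.

Findings are mixed across laboratories, and heparan sulfate helps attachment in some systems, so she has to determine which way hers goes. She should prepare mock-treated and digested cells in paired repeats, confirm the removal by immunostaining, and apply equal vesicle doses at 4°C. After washing and fixing, she should preview every condition and select one gain at which the brightest is unsaturated, allowing for several-fold movement up or down.

Approve the plan with those changes, and have her report the digested-to-mock ratio as her evidence on heparan sulfate.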